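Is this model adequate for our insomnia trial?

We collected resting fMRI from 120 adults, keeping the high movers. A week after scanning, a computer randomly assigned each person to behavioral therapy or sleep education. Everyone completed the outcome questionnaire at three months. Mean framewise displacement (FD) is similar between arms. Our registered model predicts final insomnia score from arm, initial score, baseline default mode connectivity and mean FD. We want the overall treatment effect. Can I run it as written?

Yes, run it as registered.

Similar mean FD is weak reassurance when you compare connectivity between existing groups, such as good and poor sleepers. Those groups might differ in how abrupt, rapid or persistent their movements are, even when their averages agree. That calls for adjusting for several principal components of FD features, then checking whether motion still predicts the remaining connectivity.

The deciding detail in your post is that random assignment came after the scan. Therapy could not have changed how anyone moved, and movement could not have influenced who received therapy. Any imbalance in motion, including aspects you never measured, is due to chance, which your standard error already allows for. If motion contaminates baseline connectivity, that covariate may do less to improve precision, but it will not confound the treatment comparison.

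Fit the linear regression with your four predictors, inspect the residuals as you normally would, and report the arm coefficient with its 95% confidence interval. Put mean FD in the baseline table as a description of the sample. You need no extra motion covariates for this question.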